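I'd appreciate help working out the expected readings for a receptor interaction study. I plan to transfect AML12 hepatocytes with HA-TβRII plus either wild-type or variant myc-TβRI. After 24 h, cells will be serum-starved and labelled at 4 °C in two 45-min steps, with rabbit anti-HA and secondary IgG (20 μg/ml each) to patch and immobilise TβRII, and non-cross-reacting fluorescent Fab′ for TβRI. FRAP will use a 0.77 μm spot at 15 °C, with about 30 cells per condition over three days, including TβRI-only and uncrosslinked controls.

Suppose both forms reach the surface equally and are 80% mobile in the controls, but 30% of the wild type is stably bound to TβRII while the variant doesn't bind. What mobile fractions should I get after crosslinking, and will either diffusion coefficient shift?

I'll follow TβRI from the cell surface to the recovery curve. Fab′ applied to cold, intact cells labels only surface receptors, so the intracellular pool stays out of the calculation. Being monovalent and non-cross-reacting, it should neither cluster TβRI nor attach it to the antibody lattice. Endocytosis is strongly suppressed at 4 °C and slow at 15 °C, so little label should move inside during prompt imaging.

Next, crosslinking gathers TβRII into patches, taking bound TβRI along. Could some complexes be left mobile? Two antibody layers at these concentrations should immobilise most HA-TβRII. Even if a tenth escaped, the wild-type mobile fraction would rise by only two or three points.

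I also wonder whether the patches could trap unbound TβRI. To mimic binding, they would have to confine nearly a third of the mobile receptors throughout recovery. Scattered patches should leave ample continuous membrane, so I'd expect minor detours at most. The variant would reveal substantial trapping by losing mobility too.

Finally, after bleaching, free receptors exchange with their unbleached neighbours at the usual rate, while stably bound ones stay put. That lowers the plateau without appreciably changing the half-time. Slower apparent diffusion would require repeated binding and release during recovery, whereas you have specified stable binding.

I'd therefore expect the wild type to fall from 80% to about 56% mobile (0.80 × 0.70), assuming bound and free receptors were equally likely to be mobile beforehand. If all the bound receptors came from the mobile pool, it would fall to 50%. The variant should remain at about 80%, as should the TβRI-only and uncrosslinked controls. Neither diffusion coefficient should shift appreciably.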